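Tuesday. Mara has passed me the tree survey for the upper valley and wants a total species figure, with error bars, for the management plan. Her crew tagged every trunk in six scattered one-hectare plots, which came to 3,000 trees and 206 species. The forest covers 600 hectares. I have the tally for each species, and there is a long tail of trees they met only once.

I'll test for a logseries first, expecting about two singletons per doubleton. If it fits, solving s = α ln(1 + n/α) with 206 species and 3,000 trees gives α ≈ 50. With a = 6 and A = 600, I get ω = aα/n ≈ 0.10 and S = α ln(1 + A/ω) ≈ 436.

I'm tempted by Fisher's variance, but it flattens at α ln 2. It would give me a standard error of 6 whether the crew had covered 1% of the valley or half of it. That can't describe how little we know.

I need the observed counts and areas in the calculation. Taking U = S − s, x = a/(a + ω) and X = A/(A + ω), I use Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x). The unseen species contribute 230 and parameter uncertainty about 335, so the standard error is 24.

I'll give Mara 436 ± 47 at 95%, explicitly conditional on the model. Our plots can't show that the whole valley is logseries, and I haven't allowed for clumping.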